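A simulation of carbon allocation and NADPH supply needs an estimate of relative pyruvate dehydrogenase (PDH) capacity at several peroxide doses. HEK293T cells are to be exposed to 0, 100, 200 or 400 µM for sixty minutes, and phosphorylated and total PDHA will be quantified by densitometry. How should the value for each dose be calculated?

The telling detail is that the treatment is an oxidant. Peroxide reaches PDH through oxidation of DLAT at Cys488, Cys586 and Cys618, which inhibits it regardless of phosphorylation.

As rough bookkeeping, write A = E × U × R. Here A is activity, E is the fully active capacity, U is the unphosphorylated fraction, and R is the share of activity that oxidation spares. Densitometry informs only E and U, so predicting A from it assumes a constant R. If R shrinks by a larger factor than U grows, the enzyme slows while the blot suggests activation. This happens in peroxide-treated HEK293T cells, but outcomes are mixed across laboratories, so verify it at each dose.

It follows that A must be measured in the samples being blotted. Using mitochondrial lysates with lactate dehydrogenase inhibited by 0.2 mM GNE-140, calculate:

A = (NADH formation rate with pyruvate − rate without) / protein.

Relative capacity is A(treated) / A(untreated), which is distinct from intracellular flux. Wherever this ratio is below one without increased phosphorylation, discard the blot-based estimate, assay DLAT oxidation and give the simulation the measured ratio.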